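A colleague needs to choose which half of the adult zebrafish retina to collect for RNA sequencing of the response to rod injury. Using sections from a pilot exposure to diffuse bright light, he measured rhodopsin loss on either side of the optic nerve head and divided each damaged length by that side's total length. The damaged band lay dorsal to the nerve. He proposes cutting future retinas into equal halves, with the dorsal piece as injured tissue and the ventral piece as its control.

This plan could put most of the rod lesion in the control tube. The nerve sits ventrally, so a band dorsal to it may still lie mainly in the ventral half. Normalizing side lengths cannot correct that.

He should retrace the pilot sections from margin to margin, mark half the arc length, and measure how much rod lesion falls on each side of that point. Cone subtypes need separate scoring because their patterns can differ. He can then choose his tissue. If the band crosses the midpoint, neither half is uninjured, and he should use unexposed fish as controls.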